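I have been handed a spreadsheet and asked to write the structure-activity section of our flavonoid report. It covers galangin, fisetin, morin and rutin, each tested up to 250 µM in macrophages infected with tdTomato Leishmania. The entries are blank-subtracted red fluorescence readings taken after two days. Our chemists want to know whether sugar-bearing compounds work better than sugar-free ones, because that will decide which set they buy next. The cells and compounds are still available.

I need amastigote counts before ranking anything. The three aglycones can leave red background in macrophages at tens of micromolar, despite washing and blanking, whereas rutin appears not to. That could make sugar look beneficial simply by hiding the aglycones' activity.

I'll repeat the treatments on chamber slides, stain with Diff-Quik and score 200–500 macrophages per culture. My IC50s will come from fitting percent infected × mean amastigotes per infected cell, relative to vehicle. I'll reuse spreadsheet values only for compounds and doses that add no light to washed, uninfected macrophages.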